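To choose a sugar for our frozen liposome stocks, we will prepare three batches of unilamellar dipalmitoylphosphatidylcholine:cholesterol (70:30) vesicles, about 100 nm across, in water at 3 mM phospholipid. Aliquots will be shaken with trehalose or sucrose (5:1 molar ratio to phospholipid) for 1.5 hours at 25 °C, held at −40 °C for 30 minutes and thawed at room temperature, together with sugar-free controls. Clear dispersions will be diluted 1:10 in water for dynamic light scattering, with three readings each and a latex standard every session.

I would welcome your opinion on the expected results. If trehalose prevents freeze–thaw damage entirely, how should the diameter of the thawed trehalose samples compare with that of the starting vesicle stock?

Following the vesicles from stock to cuvette, their first chance to change comes before freezing. You are adding 15 mM sugar outside vesicles that contain only water, and little of it will cross this tightly packed bilayer at 25 °C. Some water may therefore leave, flattening the vesicles slightly. To mislead you, that change would have to survive until the reading. No membrane area is lost, however, and the 1:10 dilution cuts the external sugar to 1.5 mM, allowing them to round up again. That concentration also adds only a fraction of a percent to viscosity, and neither sugar should aggregate the vesicles at these levels.

During freezing, vesicles and sugar are crowded between ice crystals, where lipid could end up in fused vesicles or clumps. Large clumps could then settle or be excluded with the cloudy samples, leaving a deceptively normal population to be measured. Complete protection would leave nothing behind in this way, but it could matter for the sugar-free controls, so mix before sampling and record cloudy aliquots as failures.

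If trehalose prevents damage entirely, the thawed samples should have essentially the same diameter as the starting stock, about 100 nm, with similar polydispersity. I would expect agreement within roughly a few percent, while the sugar-free controls will probably be larger and more broadly distributed. Your starting stock is a fair reference, and a substantial increase in the trehalose samples would indicate incomplete protection.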